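A hasty reader, seeing a mutant bacterial sensor enzyme control its reporter gene normally, would call the altered residue unimportant. Yet the purified enzyme may be severely impaired, because a remnant of activity drives the whole response. Any outcome that reaches its limit easily can conceal large losses in the machinery behind it.

**Worked case**

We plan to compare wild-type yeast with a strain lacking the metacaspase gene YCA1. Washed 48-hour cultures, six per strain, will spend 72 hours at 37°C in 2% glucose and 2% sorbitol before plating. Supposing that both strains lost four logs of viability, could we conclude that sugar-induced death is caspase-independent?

The deletion corresponds to the altered residue, and death to the reporter. Full killing shows only that what remains is sufficient at this dose, so a real contributor could be dismissed. The match is imperfect, since excess sugar may bypass the pathway altogether, and death offers no single enzyme to purify. The remedy here is to ease the stimulus.

Glucose killing is already maximal near 10 mM, where deleting YCA1 can improve survival nearly a thousandfold. At 2% (110 mM), wild type dies no more, but that rescue disappears. The supposed result therefore supports only "no protection detected at 2% glucose".

Titrate wild type and retest at the lowest dose giving full killing, or at 1.8 g/L if titration is impractical. At that dose and at 2%, calculate protection as log10(mutant survival/wild-type survival), and compare the two values with confidence intervals.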